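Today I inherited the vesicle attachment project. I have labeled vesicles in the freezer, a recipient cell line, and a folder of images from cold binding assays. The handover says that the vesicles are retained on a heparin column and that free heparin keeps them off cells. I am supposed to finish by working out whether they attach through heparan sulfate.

I should digest heparan sulfate from each surface separately, with detection that stays linear up to fivefold above mock. The heparin data cannot predict the direction, because heparin is more sulfated and less selective. Native chains may actually be in the way, and fibroblast binding can roughly double without them.

So I will tune gain on a heparinase-treated pilot, confirm that the chains are gone, and calculate paired treated/mock ratios. A reproducible increase would suggest a barrier. Labs disagree on this, so I need to establish it for our cells.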